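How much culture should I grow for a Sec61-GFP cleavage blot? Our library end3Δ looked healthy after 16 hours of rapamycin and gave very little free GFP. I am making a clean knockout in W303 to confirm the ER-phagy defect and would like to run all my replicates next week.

People usually repeat the overnight assay, but that assumes the remake will share the library strain's health, which probably comes from a suppressor. Expect fresh end3Δ to die extensively at any culture volume. Suppression is unproven, so check temperature sensitivity and survival in both strains.

Instead, deplete degron-tagged End3 and Pan1 with 250 µM auxin for 90 minutes, confirm their loss, and add 200 ng/mL rapamycin. Score the percentage of Atg11 puncta containing Atg40 at zero and three hours. Vehicle and auxin-treated untagged controls should roughly triple, while a defect blunts that increase.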